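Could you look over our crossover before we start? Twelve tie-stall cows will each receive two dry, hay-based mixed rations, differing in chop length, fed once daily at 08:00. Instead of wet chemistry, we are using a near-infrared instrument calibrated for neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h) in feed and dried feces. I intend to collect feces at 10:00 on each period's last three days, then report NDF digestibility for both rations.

Move collection to 16:00, eight hours after feeding, or average samples from 20:00 and the next 08:00 delivery. Fecal uNDF240h, and with it calculated digestibility, is usually lowest during the first four hours and near maximum at twelve. Your schedule could understate both rations by roughly one to three points. The instrument reads whatever the sample contains, and crossing over repeats the same hour.

Use dry matter values in 100 × [1 − (ration uNDF240h / fecal uNDF240h) × (fecal NDF / ration NDF)]. These timings rest on few cows, so check them against full-day composites on each ration.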